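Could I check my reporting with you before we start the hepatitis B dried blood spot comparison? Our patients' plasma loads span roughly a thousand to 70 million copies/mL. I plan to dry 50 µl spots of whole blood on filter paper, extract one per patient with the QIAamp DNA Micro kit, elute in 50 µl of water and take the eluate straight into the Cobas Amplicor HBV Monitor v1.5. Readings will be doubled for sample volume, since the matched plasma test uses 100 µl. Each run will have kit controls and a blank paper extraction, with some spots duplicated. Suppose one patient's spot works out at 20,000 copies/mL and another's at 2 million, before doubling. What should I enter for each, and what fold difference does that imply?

The Amplicor readout is a colour signal from amplified HBV DNA captured after PCR, compared with a co-amplified quantitation standard. It tracks input only while amplification and detection remain proportional, nominally from about 200 to 200,000 copies/mL. Without HBV DNA, only the standard should give signal, as the paper blank will check. Haem could suppress amplification, but column purification removes most of it and the standard reveals inhibition, provided it is still added when the eluate enters the kit procedure.

The larger risk is too much target. A value of 20,000 lies comfortably within range, but 2 million is ten times the ceiling. At that level, the target competes with the standard for reagents and the signal saturates, so quite different loads can give similar results or an over-range flag. The small spot offers little protection: a patient at 70 million would need a 350-fold reduction to come within range, whereas the reduced volume and extraction losses would plausibly give only several-fold. Duplicates would saturate alike, and kit controls could still pass.

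Doubling also corrects only for sample volume. A 50 µl spot holds roughly 30 µl of plasma, so even complete recovery would give about 60% of the plasma value. This matters for agreement with plasma, although it largely cancels between patients with similar haematocrits.

The first patient should be entered as 40,000 copies/mL of whole blood. The second should be entered as above range, meaning greater than 400,000 after doubling, and not as 4 million. These readings support a difference of more than tenfold, but do not establish the apparent hundredfold. To obtain a number, the second extract should be rerun at 1:100, or 1:1,000 if still over range, and multiplied by both the dilution factor and two. Eluate or a spare spot should be reserved for this, and high plasma samples need dilution too.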